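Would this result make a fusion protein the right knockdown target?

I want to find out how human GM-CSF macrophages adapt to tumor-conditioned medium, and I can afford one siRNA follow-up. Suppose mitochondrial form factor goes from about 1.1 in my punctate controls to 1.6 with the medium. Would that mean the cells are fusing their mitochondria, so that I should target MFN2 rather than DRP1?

Compare mitochondrial length and area with same-day controls, and look at the high scorers blind, before ordering either siRNA. Starting from dots, that rise means only "less circular." Buds and unresolved clusters increase form factor just as elongation does, so you could end up targeting fusion in cells whose mitochondria are dividing. If the shapes are unclear, try live imaging first. Pursue MFN2 if you find longer, smooth tubules, and pursue DRP1 if you find small budded or dumbbell shapes among smaller fragments.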